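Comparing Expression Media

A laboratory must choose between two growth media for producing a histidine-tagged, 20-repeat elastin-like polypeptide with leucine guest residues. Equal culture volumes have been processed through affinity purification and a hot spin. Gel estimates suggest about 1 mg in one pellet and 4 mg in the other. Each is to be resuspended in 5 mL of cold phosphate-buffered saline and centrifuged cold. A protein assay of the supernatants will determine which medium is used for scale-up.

The assay ranks the media fairly only if both pellets dissolve. Unlike their longer counterparts, short leucine constructs can persist as aggregates well below their assembly temperature, and losses become serious above about 0.4 mg/mL. These samples would be at 0.2 and 0.8 mg/mL, so the cold spin could selectively strip product from the better medium's sample.

Put both pellets on ice immediately, since even the bench may be above the transition temperature, and keep any further warming short. Use more than 2.5 mL of ice-cold buffer per milligram; 12 mL each would serve. Dilution alone may not release precipitated protein, so bath sonicate both on ice before centrifuging, initially for 30 minutes, topping up the ice.

Results differ among laboratories, and the threshold is approximate. Spin an aliquot of each sample and examine both fractions on a gel. If product appears in the pellet, add cold buffer and repeat the sonication. Only then spin the batches and compare total yields, calculated as concentration multiplied by supernatant volume.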